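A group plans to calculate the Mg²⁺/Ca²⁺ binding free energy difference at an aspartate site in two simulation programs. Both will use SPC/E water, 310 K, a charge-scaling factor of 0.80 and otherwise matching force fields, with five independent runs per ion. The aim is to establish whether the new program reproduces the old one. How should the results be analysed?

Notice that two different ions receive the same factor. A common setting tends to shortchange the candidate that it fits less well, which matters whenever the ranking is read as a fact about the candidates. Here 0.80 may well underbind calcium, adding a false magnesium preference of about 3 kJ/mol. A claim about real selectivity would require separate acetate calibrations, with calcium near 0.85.

This group, though, is asking whether two programs solve the same model alike. Any error in that model belongs equally to both, and disappears when their answers are subtracted.

The ordinary analysis therefore stands, with 0.80 throughout. Set an acceptable discrepancy beforehand. For each ion, and for the selectivity, calculate the difference between programs and its confidence interval from the independent runs. Accept the new program if those intervals lie within the tolerance.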